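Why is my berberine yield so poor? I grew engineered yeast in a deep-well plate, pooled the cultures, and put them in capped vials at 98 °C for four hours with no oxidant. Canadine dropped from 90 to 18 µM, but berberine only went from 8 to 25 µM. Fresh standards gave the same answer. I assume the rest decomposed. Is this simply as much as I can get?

You can probably get considerably more by leaving the vials hot. Canadine's signal is lost at the first oxidation step, so much of your missing 55 µM may be intermediates that have yet to reach berberine. Heating for around 36 hours can roughly quadruple the product. Pull identically filled replicate vials every 12 hours, and finish when successive readings stop rising beyond their error. Blame decomposition only after that. Then report (final berberine − 8)/90 as your net yield. Broths vary, from roughly 30% to 80%, so rely on your own plateau.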